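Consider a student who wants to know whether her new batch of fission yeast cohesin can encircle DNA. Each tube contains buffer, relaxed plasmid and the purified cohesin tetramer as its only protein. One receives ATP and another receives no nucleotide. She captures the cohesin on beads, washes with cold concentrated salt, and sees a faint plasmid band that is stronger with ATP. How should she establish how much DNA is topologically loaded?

There is no loader in these tubes, and that decides how we read the band. Cold washes can mislead when cohesin, loader and bound nucleotide are together, especially if hydrolysis is blocked. DNA then becomes enclosed between the loader and Smc3, mimicking a loaded ring, and it takes a long incubation in warm salt to clear it. But the loader forms one wall of that enclosure. Her reactions cannot build it, so she can use the ordinary cold assay without a warm incubation.

She begins by setting aside a known fraction of each reaction as input. She stops the remainder with cold buffer containing 750 mM NaCl and captures cohesin at 4°C. Next she washes the beads cold, once with 750 mM NaCl and three times with 500 mM, allowing a few minutes each time. This strips away DNA held only by electrostatic contacts. After a rinse at about 100 mM NaCl, she elutes, digests the protein and runs the DNA beside the input on an agarose gel.

The loaded fraction is the recovered DNA divided by the DNA that entered the pull-down, with each band scaled for the share that went onto the gel. She reports the no-nucleotide value alongside it as background. She should also check that both sets of beads captured similar amounts of cohesin, since unequal capture would distort the comparison.

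Finally, she tests topology. She divides a parallel batch of washed beads, treats one portion with a restriction enzyme that cuts the plasmid once, and gives the other buffer alone. If the hold is topological, linear DNA will move into the supernatant while uncut circles remain on the beads.

A faint band is unsurprising, because cohesin loads inefficiently by itself. If these controls hold, she can report the ATP-dependent signal as topological loading.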